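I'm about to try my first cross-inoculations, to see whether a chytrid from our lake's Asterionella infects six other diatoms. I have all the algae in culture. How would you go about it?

I'd add fresh zoospores to each diatom, with the original Asterionella as a positive control.

1. Grow all hosts to exponential phase, at around 15–18°C.
2. Pass a heavily infected culture through 10 µm mesh, or finer if host cells slip through. Check for swimming zoospores and use them immediately.
3. Set up four 2 ml wells per species, with about 10,000 cells per ml and a few zoospores per cell. Include uninoculated hosts and filtrate alone to reveal carryover.
4. Score 200 cells per well on days 1, 3, 7 and 14, using Calcofluor White to show sporangia.
5. Passage positives onto fresh cells of the same species, since attachment alone doesn't show reproduction.

Many of these chytrids are very host specific, so expect negatives, but trust them only if Asterionella becomes well infected.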